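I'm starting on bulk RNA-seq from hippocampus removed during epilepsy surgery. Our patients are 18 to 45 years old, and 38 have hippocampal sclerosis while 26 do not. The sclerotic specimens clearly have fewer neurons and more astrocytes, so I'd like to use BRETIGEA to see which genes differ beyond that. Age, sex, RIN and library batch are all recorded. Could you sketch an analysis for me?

Begin by finding out which cell types your data can support, because BRETIGEA will print six scores even if some mean little. The main suspect is the oligodendrocyte progenitor (OPC) score. In elderly neocortex it is unstable and best omitted, as its markers correlate at around 0.1, compared with 0.4 to 0.8 for the five others. Young hippocampus could behave differently, so give OPCs a fresh assessment.

Take 100 top markers per type, calculate all their pairwise Pearson correlations across patients, and note the median. Next, rescore every patient using a random 50 of each type's top 500 markers, or 25 of the top 250 for OPCs. After 100 rounds, correlate the rounds with one another.

Keep types with reproducible scores and medians of roughly 0.4 or better. Remove those near 0.1 whose scores wander. These are rules of thumb, so try borderline types both ways.

Add the accepted SVD scores to `~ sclerosis + batch + RIN + age + sex`, using expression not already corrected for covariates. Check that the neuronal score falls and the astrocyte score rises with sclerosis, as your histology predicts.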